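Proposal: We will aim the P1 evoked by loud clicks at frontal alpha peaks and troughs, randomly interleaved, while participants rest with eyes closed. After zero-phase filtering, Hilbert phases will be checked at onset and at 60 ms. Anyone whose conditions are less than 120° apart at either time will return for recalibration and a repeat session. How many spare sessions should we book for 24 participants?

Review: Drowsiness is the customary objection to eyes-closed sessions, but interleaving spreads it across both conditions. My concern is that the repeat rule depends on a measurement that reaches forward in time. If something large and common to both conditions lies within that reach, their apparent difference can shrink, and it will shrink again on every repetition.

The click's later evoked activity lies within reach of your 60 ms estimate, and probably bleeds back into it. Under these conditions, zero-phase separation can fall to roughly 40° while causal separation remains about 170°. Many well-targeted participants could fail your threshold twice, using up the spare sessions for nothing.

Please revise the rule before budgeting. Passing at onset doesn't prevent this convergence, and convergence is no evidence that recalibration is needed. Estimate phases with the endpoint-corrected Hilbert transform, using raw windows that stop at each time point, and report P1 phases from that. Base repeats on onset alone: average exp(i × (measured − target)) across trials, in radians. A bias near 10° and a vector length near 0.9 are achievable, though scoring with the triggering algorithm is optimistic. Run a short pilot, and book spare sessions according to how many people fall well short at onset.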